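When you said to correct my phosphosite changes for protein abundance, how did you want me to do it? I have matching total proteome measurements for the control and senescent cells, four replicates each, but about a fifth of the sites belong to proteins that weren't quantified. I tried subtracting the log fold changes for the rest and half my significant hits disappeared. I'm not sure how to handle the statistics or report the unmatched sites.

Subtracting log fold changes is right, but the test must include the uncertainty in both measurements.

1. Give MSstatsPTM both datasets, with all replicates. It subtracts the protein change, combines the standard errors and retests. If both came from the same lysates, you can instead subtract log2 protein from log2 site intensity per sample and run limma.
2. Apply Benjamini-Hochberg correction to the new p-values.
3. Report unmatched sites separately as "not protein-adjusted", without imputing protein values.

Losing half your hits is plausible, because senescence changes many protein levels. Report both adjusted and unadjusted results. If a site's fold change shrinks towards zero, protein abundance probably explains it. If it holds but loses significance, the correction has mainly added uncertainty.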